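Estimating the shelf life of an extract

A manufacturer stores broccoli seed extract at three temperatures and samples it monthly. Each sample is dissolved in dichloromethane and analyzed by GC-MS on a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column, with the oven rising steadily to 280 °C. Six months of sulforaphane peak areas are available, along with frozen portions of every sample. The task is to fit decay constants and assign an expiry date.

Before fitting anything, reassay the frozen portions with the oven held at 150 °C until sulforaphane has completely eluted. On a continuous ramp, it can decompose during its minutes inside the column. Any variation in that loss distorts the decay constants.

With helium at 1.5 mL/min, hold 60 °C for 1 minute, climb at 10 °C/min to 150 °C and stay there at least 14 minutes before cleaning at 280 °C. Use a 225 °C inlet split 20:1 and a 250–290 °C transfer line. Cooling these further does not protect the column.

Next, follow the product, 3-butenyl isothiocyanate (m/z 113), throughout a pure standard's run. Column loss produces a broad hump just before sulforaphane, which the product's sharp, early peak does not reveal. Once no hump remains, require 100 × product area / (product area + sulforaphane area) to be below 1%. Calibrate with an internal standard, then fit the storage curves.

Evidence for column loss is qualitative, and some programs may escape it. Keep the older measurements if they show no hump and their internal-standard ratios match the reassays.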